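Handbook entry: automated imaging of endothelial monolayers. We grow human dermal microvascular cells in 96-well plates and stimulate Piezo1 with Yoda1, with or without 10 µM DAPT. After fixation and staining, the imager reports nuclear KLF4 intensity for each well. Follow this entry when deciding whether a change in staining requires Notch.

1. Treat modest inhibition as inconclusive. DAPT at this dose can cut Yoda1-evoked endothelial calcium entry by roughly 30%, which could dim staining without involving Notch or γ-secretase.
2. Run parallel fura-2 wells with identical doses and timing, because evidence for that figure is thin. Integrate baseline-subtracted traces, subtract matching Yoda1-free controls, and calculate loss as 1 − (inhibitor area / vehicle area).
3. Repeat both assays with 5 µM GI254023X, an ADAM10 inhibitor that can suppress Notch1 cleavage without detectably altering entry. Weaker staining with cleavage blocked and calcium intact supports pathway dependence.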